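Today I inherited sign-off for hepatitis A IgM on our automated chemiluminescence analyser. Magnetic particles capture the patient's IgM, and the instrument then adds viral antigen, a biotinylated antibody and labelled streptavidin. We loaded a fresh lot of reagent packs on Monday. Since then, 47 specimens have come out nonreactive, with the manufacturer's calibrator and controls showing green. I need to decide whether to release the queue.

Ordinarily I would release on green flags, but those only vouch for reagents the controls actually need. If the calibrator and positive control are biotinylated IgM, they will glow without functioning antigen or detection antibody, while infected patients stay dark. Using particles instead of wells changes none of that.

So I'll ask what those vials contain and hold the queue. I'll rerun it with a confirmed low-positive hepatitis A IgM serum from outside the kit, plus a negative. Unless that patient-derived positive is reactive in the same run, nothing gets released.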